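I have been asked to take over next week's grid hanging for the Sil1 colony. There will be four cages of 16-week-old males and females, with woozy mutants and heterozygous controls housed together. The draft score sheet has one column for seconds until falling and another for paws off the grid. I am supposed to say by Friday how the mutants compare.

That sheet would mislead me twice. Both genotypes should hang for most of the two minutes, so seconds alone will miss the impairment. Controls also release their hindlimbs roughly twenty times as often, so an error column containing those would put them last. I need video, scored by someone blind to genotype, with separate columns for immobility, since mutants pause more, and for hindpaws letting go while forepaws hold. I will pool the sexes for releases and report both beside latency, taking more immobility as worse and more releases as probably better.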